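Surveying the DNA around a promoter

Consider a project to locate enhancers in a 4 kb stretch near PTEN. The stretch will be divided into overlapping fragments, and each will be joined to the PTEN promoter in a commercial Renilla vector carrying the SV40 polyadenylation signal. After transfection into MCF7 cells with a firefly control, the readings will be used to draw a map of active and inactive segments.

Such a map depends on how the reporter transcript ends. In MCF7 cells, an enhancer paired with the PTEN or NUDT21 promoter can raise output from a weak proximal polyadenylation site even when it leaves an SV40 reporter unchanged or depressed. A functional segment can therefore appear blank. The favored explanation is that more transcripts are processed at the weak site, whereas SV40 is already efficient. Which step responds, whether cleavage, elongation or termination, is not settled.

The sound design draws the map twice. One series retains SV40, and the other replaces it completely with PTEN's proximal site and about 100 bp of context. Each series has its own promoter-only control, and plasmids are delivered in equimolar amounts. For every fragment, divide the normalized proximal fold change by its SV40 counterpart. Agreement within replicate scatter means SV40 serves under those conditions, while responsive combinations differ about two- to fivefold.

Reporter gains need not translate into more endogenous product, and an enhancer's role may emerge only on stimulation. Before marking a segment inactive, perturb it in the chromosome and measure PTEN isoforms and total mRNA, both in ordinary medium and after 24 hours at pH 6.5.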